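How can a neuron follow a rhythm closely yet score as unresponsive? During alternating current stimulation of the cerebellum, thalamic cells often fire at two opposite points in each cycle. The standard score adds these as opposing arrows, which cancel. A net value can conceal strong behaviour in its parts.

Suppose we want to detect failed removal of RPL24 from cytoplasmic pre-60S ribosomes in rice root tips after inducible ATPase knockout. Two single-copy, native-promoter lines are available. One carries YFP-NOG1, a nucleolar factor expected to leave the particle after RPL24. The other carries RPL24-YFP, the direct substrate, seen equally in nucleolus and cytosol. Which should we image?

The substrate's cytosolic signal is a net value, and contributions moving in opposite directions subtract. Bound and free RPL24 could oppose each other like the two firing peaks, making a block look like normal release. The resemblance is only arithmetical: spike timings can be reanalysed, whereas intensity alone cannot be split into bound and free protein.

In Arabidopsis, the already bright cytosolic RPL24C-YFP signal drops during a block, against the yeast and human precedent. That drop is unexplained, and is only a possibility in rice. Still, choose YFP-NOG1, whose Arabidopsis counterpart, YFP-NOG1-1, accumulates in the cytosol. Check that uninduced cytosol is nearly dark, then compare background-subtracted cytosolic intensities at fixed settings, starting around day three. Because other maturation defects could also cause a gain, test for RPL24 enrichment in cytosolic 60S fractions by mass spectrometry.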